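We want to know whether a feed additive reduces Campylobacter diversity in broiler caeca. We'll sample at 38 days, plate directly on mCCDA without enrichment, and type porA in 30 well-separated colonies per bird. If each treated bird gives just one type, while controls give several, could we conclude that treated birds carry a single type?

Enrichment bias is the usual objection, but you plate directly. My concern is that only well-separated growth gets examined. When what makes something collectable also varies among the things counted, the collection is skewed. In mouse cerebral malaria, flushed brain sections show little early clotting, probably because loose clots wash away and only lodged ones remain.

Your picks are the lodged clots. You would undercount types, and might credit the additive with eliminating some that are still there.

So no. Dozens of matching picks often miss a co-dominant type growing on the same plate, for reasons still unproven, and can all belong to a type making up only a fifth of direct reads. Freeze part of each mixed sample, plate another part, and sweep up all growth, including confluent patches. Deep-sequence porA amplicons from both, and compare the groups at equal read depth, using direct reads for abundance and sweeps for culturability.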